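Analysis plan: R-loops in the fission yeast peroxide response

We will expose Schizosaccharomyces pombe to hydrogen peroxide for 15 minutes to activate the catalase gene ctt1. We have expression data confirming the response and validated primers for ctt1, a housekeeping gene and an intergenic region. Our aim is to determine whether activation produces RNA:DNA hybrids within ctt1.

A hybrid must outlast extraction and digestion to register in S9.6 DRIP, and rapidly induced hybrids may be too fragile. We will therefore treat negative DRIP at ctt1 as inconclusive, however well the housekeeping control performs.

Our primary measurement will be R-ChIP. Cells expressing FLAG-RNase H1 will be formaldehyde-fixed during exposure, followed by anti-FLAG immunoprecipitation and qPCR. Recovery above unexposed, intergenic and exposed empty-vector levels will count as indirect evidence of hybrids. Because we are extrapolating from limited budding yeast evidence, DRIP will run alongside.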